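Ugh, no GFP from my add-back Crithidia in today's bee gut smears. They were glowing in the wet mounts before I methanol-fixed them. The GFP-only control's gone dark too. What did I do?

It was almost certainly the methanol. It denatures GFP and kills its fluorescence, which is why your control went dark too. The glowing wet mounts show that your add-back was expressing.

Next time, fix in 4% paraformaldehyde in PBS for 10 to 15 minutes at room temperature, on poly-L-lysine slides, without letting the smear dry. Wash in PBS, add DAPI and use an aqueous mountant. Keep nail varnish away from the sample, as its solvents can also quench GFP.

You can probably save today's slides, because anti-GFP antibodies usually still recognise the denatured protein. Rehydrate in PBS, block and stain, trying a GFP-only slide first. A far-red secondary helps avoid gut and pollen autofluorescence, and an uninfected gut will show you the background.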